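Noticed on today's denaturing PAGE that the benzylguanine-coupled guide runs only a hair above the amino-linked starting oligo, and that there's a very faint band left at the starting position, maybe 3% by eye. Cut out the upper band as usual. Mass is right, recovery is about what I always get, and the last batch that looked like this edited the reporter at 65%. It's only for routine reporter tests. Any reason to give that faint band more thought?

No, go ahead and use it. The faint band is almost certainly a little uncoupled amino oligo, and about 97% conversion is a good coupling. Benzylguanine adds little mass to an oligo, so the small shift is expected too.

You cut the upper band, the mass is right, and a batch that looked the same edited well. Even if a trace of starting material came along, it would be too little to compete noticeably with the coupled guide. Freeze it in small aliquots as usual and run your reporter tests.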